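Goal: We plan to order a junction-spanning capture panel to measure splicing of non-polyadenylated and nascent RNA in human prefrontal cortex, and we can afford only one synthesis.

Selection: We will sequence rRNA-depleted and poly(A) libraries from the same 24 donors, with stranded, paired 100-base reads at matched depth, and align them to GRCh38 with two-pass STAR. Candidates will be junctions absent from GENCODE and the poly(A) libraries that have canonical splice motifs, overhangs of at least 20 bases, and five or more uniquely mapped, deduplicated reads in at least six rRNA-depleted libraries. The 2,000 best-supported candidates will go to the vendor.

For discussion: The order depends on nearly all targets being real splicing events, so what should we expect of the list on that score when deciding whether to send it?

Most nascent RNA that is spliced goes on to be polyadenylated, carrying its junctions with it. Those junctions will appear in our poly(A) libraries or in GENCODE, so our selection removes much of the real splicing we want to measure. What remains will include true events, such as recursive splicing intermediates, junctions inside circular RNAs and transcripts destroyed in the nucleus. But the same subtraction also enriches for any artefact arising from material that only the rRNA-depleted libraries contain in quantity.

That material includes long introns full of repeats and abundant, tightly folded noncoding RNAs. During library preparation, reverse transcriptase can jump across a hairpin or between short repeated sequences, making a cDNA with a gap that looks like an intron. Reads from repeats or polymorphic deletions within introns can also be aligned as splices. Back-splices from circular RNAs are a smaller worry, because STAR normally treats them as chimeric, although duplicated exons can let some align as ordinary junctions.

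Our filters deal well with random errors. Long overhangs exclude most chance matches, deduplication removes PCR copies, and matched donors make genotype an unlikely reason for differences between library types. But would they stop a perfectly intact, unspliced read from being split by STAR? A read from an intronic Alu may differ from GRCh38 through editing or a common variant, so that half of it matches a nearby copy better. Joining the copies then gives the best score. Repeats are long enough to supply our overhangs, often contain canonical motifs, and can yield a single winning alignment. The same error would recur across donors and largely vanish from poly(A) libraries, so our selection risks concentrating these invented introns near the top.

We should hold the order and screen every candidate before ranking. That means aligning the sequence around its donor site against that around its acceptor site, then mapping similar flanks and the joined exonic sequence to the genome. We should drop junctions whose flanks match each other and occur in many copies, or whose joined sequence already exists without a gap. This should also catch some reverse transcriptase jumps between repeats. Mere overlap with a repeat should not disqualify a junction, since real exons arise there too.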